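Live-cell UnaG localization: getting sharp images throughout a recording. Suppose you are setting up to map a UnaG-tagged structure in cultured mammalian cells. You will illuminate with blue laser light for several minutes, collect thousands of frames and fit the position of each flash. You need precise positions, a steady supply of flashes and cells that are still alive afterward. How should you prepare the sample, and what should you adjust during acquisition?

Most people first try aerated medium with bilirubin, expecting oxygen to keep the protein blinking and the cells well. That choice wastes photons, because photo-oxidation of bound bilirubin is the main thing that ends each flash. With oxygen scavenged, isolated UnaG stays on about five times longer, and molecules in fixed cells are brighter. How much live cells gain has not been established, but blinking continues in them.

1. Prepare phenol-red-free, high-glucose DMEM containing 75 mM HEPES at pH 8 and 2% w/v glucose. Add glucose oxidase to 560 µg/mL, catalase to 400 µg/mL and bilirubin to 300–1000 nM. Thiol, iodide and ascorbate are no substitute, as they do not lengthen the bright state.

2. Excite at 488 nm and about 300 W/cm². Leave the ultraviolet laser off.

3. If flashes are too sparse, check the bilirubin. Dark protein recovers by binding a fresh molecule, and with none added, acquisition is so slow that moving structures blur.

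4. If spots overlap, try less bilirubin first, at some cost in speed. Light intensity is your other control, so there is no need to let air in. For one-second images, accept the overlap and use high-density analysis.

5. If counts decline, remember that recovery slows over repeated cycles in live cells even with bilirubin present. Limited evidence from the endoplasmic reticulum suggests that they settle near half the initial level, so plot your own over time.

6. Follow movement, shape and viability after the full exposure, alongside unilluminated cells in the same medium and in ordinary medium. Prolonged light at this intensity immobilizes unprotected Cos7 cells, whereas in this mixture they survive over 3 hours after up to 15 minutes of it. That protection may not extend to other cells or to stronger or multicolor light, and survival does not prove normal physiology.

Keep the scavenger and bilirubin unless your process needs oxygen or your cells tolerate them poorly.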